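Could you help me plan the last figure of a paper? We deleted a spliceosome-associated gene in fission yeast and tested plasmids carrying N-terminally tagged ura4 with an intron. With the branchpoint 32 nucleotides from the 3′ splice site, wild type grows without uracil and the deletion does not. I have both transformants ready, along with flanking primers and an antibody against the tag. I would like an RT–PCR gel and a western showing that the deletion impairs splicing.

Build stronger reporters before preparing that figure. Cells can grow on less Ura4 than a western detects, so your wild type may barely splice this construct. Both strains would then show mostly unspliced RNA and almost no full-length protein.

1. Add spacings of about 12, 16 and 21 nucleotides, without introducing a nearer acceptor. These are starting points for your intron.
2. Test all four constructs in both strains by growth, RT–PCR and western. Include 5-fluoroorotic acid plates to catch mild defects.
3. Keep the 32-nucleotide construct for the plate panel. For the gel and western, choose one with a clear wild-type product that is reduced in the deletion, even if both strains grow without uracil.
4. Run the efficient construct as a detection control, and look for tagged truncated protein as evidence of expression.

If those controls work but neither strain shows spliced product, move to a stronger reporter before judging the deletion. If your original construct gives clear wild-type bands, it can serve throughout. Show the series together so readers can connect the assays.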